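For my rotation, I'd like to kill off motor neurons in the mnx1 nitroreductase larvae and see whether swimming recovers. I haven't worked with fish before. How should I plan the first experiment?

Make the first experiment a small pilot to find a dose that kills the neurons and leaves the larvae otherwise healthy. Ask someone to teach you crosses and handling, and confirm approval first, because recovery runs past 5 days post fertilisation (dpf).

Raise embryos at 28.5 °C and sort for bright, even fluorescence at 2 dpf. At 3 dpf, treat for 24 hours with 0, 5 or 10 mM metronidazole, freshly dissolved in embryo medium with 0.2% DMSO and protected from light. Use about 20 larvae per group, and give nontransgenic siblings the same doses, since the drug itself can affect swimming. If your line carries NTR 2.0, try 0.1 to 1 mM instead.

Wash three times, then house larvae individually. Film responses to a tail touch before treatment, a few hours after washout, and daily to 7 or 8 dpf. Change medium daily and feed from 5 dpf. Count neurons in the same spinal segments in a few fish, always after behaviour, because anaesthetic suppresses swimming.

Debris stays fluorescent, so confirm death with TUNEL. If killing is weak, extend treatment to 48 hours. Record swim bladder inflation too: weak larvae may fail to surface and fill it, then swim badly even if neurons return. If that's common, start at 4 to 5 dpf, after inflation.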